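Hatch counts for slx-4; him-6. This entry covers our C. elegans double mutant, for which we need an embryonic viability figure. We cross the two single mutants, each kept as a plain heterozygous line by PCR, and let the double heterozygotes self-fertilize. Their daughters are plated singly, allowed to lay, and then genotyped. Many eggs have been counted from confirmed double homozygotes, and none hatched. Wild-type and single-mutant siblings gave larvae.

1. Check the parents. A parental balancer can exaggerate lethality in offspring that lack it, as nT1 appears to do for mus-81; him-6 and slx-1; him-6. These parents carried no balancer, so no rebuild is needed.
2. Divide hatched eggs by eggs laid for each genotype, using the existing counts, because the siblings provide matched controls.
3. Multiply the two single-mutant fractions to obtain the viability expected if the mutations act independently.
4. Report no viable progeny as a synthetic lethal result, giving the cross and egg totals so that readers can judge it.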